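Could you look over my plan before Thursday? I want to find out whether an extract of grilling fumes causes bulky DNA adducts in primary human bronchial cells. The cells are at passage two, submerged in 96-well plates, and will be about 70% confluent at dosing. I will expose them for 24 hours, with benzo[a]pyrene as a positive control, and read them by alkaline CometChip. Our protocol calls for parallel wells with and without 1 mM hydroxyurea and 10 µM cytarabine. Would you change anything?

Keep those concentrations. They become a problem in bronchial cultures differentiated at the air-liquid interface, where they raise damage in vehicle controls and need titrating downward. Your cells are submerged monolayers, which tolerate the standard pair.

Leave both inhibitors in for the entire exposure so that excision repair intermediates accumulate as breaks. Compare each arm's median percent tail DNA with its own vehicle control, and check viability as usual. A response that depends on the inhibitors supports excision repair, though it cannot tell you which adduct formed. Go ahead on Thursday.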